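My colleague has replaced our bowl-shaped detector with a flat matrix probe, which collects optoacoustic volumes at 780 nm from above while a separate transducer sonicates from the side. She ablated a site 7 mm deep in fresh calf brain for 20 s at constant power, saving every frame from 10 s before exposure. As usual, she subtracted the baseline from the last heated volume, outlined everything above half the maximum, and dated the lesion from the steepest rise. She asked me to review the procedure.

The outline may capture warm, intact tissue and leave out the lesion's center. Whatever detector is used, the signal depends on local light as well as temperature and absorption. Brain scatters more once it coagulates, which probably keeps light out of the core. The focal signal can then peak well before switch-off and sink while its surroundings level off above it. The steepest rise may merely mark the start of warming.

I recommend reanalyzing the saved frames for an interruption of heating.

1. Calculate (S − B)/B in every voxel, where S is the signal and B is its median before exposure.
2. Remove voxels that drop as soon as heating begins, as these probably reflect the probe's limited view. Preserve those that rise before dropping.
3. Center coordinates on the focus and define r = √(x² + y² + (z/h)²). Here z must follow the sideways therapy beam, and h is its axial focal width divided by its lateral width.
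4. Average in shells 0.25–0.5 mm thick, widening them if resolution or noise requires it.
5. Read probable onset from the moment the innermost average heads downward.
6. Fit A(1 − exp(−t/τ)) to each shell, leaving out cooling frames, which fall regardless of damage. Call a shell lesioned if its climb is interrupted and R² is under 0.95. Require a rise above noise, because flat traces also fit badly.
7. If later work in live animals brings motion, substitute a minimum slope below −5% per second.
8. Evaluate V = (4/3)πhr³ at both radii of the outermost lesioned shell, and quote that interval.

The interval is coarse and may be too small, and the onset estimate lacks independent confirmation. Light restricts depth to 1–2 cm, and nearby vessels can deform the lesion. Other groups have had mixed results, so she should test the downturn on this setup, confirm that untreated regions stay level, and tune both thresholds against histology. With another tissue or wavelength, she must first establish the direction of change, since coagulation can increase the signal there.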